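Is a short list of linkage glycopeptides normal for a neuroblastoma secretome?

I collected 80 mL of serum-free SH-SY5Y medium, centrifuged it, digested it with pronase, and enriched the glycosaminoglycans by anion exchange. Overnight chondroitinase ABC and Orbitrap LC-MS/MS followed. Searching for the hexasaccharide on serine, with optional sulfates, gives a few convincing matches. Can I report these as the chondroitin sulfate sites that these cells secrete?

That report could badly undercount your sites, because the search cannot see any peptide with a longer stub. Even centrifuged, serum-free medium contains nucleic acids. They follow glycosaminoglycans through anion exchange and can inhibit chondroitinase so strongly that the main overnight product is an octasaccharide.

Search your existing files again. Keep the hexasaccharides, and add 1372.3924, 1452.3492, 1532.3060 and 1612.2628 Da on serine for octasaccharides carrying zero to three sulfates. Extend these by up to three more steps of 379.1115 Da, permit sialic acid (291.0954 Da), and inspect the new matches.

Next time, remove the inhibitor before adding the lyase. Put the desalted eluate in 50 mM Tris-HCl at pH 8.0 with 2 mM MgCl2 and 1 mM CaCl2, and let benzonase work for two hours at 37 °C. Follow with heat inactivation and ultrafiltration.

Support for this comes from a different cell line, so leave one aliquot without nuclease. For each stub size, add up all charge states, adducts and sulfate losses. If treatment moves the signal into hexasaccharides, the longer stubs reflected inhibition.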